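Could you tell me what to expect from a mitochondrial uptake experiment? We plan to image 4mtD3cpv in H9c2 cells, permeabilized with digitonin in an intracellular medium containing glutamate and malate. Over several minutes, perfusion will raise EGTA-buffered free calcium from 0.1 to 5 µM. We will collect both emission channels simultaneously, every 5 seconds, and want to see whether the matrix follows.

Focus drift during perfusion is the usual worry, but your simultaneous ratio should largely cancel it.

What caught my eye was the gradual delivery. When something arrives slowly and is removed along the way, too little may build up to be measured. That is probably why 4mtD3cpv misses the matrix rise from a slow ER leak through TRPV1, for which the more sensitive mito-R-GECO1 is needed.

For that to happen, though, pumps must be able to hold down the calcium around the mitochondria. In your permeabilized cells, a continually renewed buffer sets that concentration, and the ER cannot deplete it. Your energized mitochondria will face 5 µM however slowly you get there.

Expect little change at first, then a clear climb as matrix calcium passes through the sensor's Kd of about 0.6 µM. Go ahead with 4mtD3cpv, and plot the background-subtracted ratio against time as usual.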